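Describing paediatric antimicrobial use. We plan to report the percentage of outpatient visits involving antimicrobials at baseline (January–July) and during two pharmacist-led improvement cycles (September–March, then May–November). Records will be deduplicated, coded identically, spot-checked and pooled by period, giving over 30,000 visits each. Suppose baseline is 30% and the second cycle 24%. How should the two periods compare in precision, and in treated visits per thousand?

Each visit either involves an antimicrobial or does not, so each pooled percentage is a simple proportion. Its standard error is the square root of p(1 − p)/n, where p is the proportion treated and n is the number of visits. Precision depends mainly on n, because p(1 − p) changes little over this range, from 0.21 at 30% to about 0.18 at 24%.

Taking 30,000 visits per period, the standard error is about 0.26 percentage points at baseline and 0.25 in the second cycle. The 95% confidence intervals are approximately 29.5–30.5% and 23.5–24.5%. Larger totals will narrow them further. These calculations treat visits as independent. Clustering by child or prescriber would widen both intervals, but even a threefold widening would leave them well apart.

Prescribing might already have been falling before the pharmacists began, and the periods also cover different seasons. That would matter if we were estimating how much of the fall the programme caused. Our aim here is to describe use in each period, and with identical coding and deduplication, 30% and 24% are comparable measures of what happened, whatever brought it about. A background trend would alter neither figure.

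The two periods should therefore be almost equally precise, each to about ±0.5 percentage points, with the second cycle's interval marginally narrower if the visit totals are equal. Baseline corresponds to 300 treated visits per thousand and the second cycle to 240, each with a margin of about five per thousand. The difference is 60 fewer treated visits per thousand, with a 95% interval of roughly 53–67. We would report that antimicrobial use was six percentage points lower in the second cycle than at baseline, a relative reduction of 20%.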